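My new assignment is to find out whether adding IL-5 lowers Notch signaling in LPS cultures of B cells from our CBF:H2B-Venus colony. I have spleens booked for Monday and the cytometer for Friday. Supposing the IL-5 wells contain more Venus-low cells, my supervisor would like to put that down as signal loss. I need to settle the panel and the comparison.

Above all, I must compare the two treatments among cells that share both a division peak and a CD138 level. With this reporter in LPS, cells further along the plasma cell route are more often Venus-low even when they have divided equally. If IL-5 changes how many cells differentiate, whole-well percentages could shift for that reason alone, and adjusting for proliferation would not catch it.

So I'll label CD43-depleted B cells with CellTrace Far Red and seed flat-bottom 96-well plates at 5 × 10^5 per well. The medium is supplemented RPMI-1640 with 10% FCS and 50 µg/ml LPS, with or without IL-5. Friday's panel needs CD138, B220 and a viability stain.

Matching will show me the dimness that goes with differentiation, but won't turn Venus into a corrected signal. I also want intracellular Hes1 in both Venus fractions, since around half of this line's marginal zone B cells are dim while expressing plenty of that target.

I'll tell my supervisor the data support lower Notch activity only if IL-5 reduces both Venus and Hes1 within matched gates.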